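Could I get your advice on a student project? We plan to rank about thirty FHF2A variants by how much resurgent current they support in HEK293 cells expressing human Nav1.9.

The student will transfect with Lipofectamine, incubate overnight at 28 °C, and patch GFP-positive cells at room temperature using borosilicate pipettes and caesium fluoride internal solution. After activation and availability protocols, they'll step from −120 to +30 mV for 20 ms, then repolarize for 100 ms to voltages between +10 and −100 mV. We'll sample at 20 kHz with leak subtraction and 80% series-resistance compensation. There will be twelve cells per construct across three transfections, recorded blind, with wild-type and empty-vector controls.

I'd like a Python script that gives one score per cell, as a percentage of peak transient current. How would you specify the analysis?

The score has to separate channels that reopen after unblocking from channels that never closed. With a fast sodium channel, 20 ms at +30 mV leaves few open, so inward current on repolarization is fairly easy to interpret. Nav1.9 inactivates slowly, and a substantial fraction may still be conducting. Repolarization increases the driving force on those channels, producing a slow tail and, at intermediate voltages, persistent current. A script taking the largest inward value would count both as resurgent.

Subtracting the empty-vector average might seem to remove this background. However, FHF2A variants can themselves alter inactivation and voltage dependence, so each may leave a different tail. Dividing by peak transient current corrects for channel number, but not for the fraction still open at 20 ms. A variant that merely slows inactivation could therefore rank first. Is there an interval in which resurgence dominates? General principles cannot supply one, but experimental results on Nav1.9 suggest one, though the evidence is thin. Near −85 mV, tails largely fade within about 4 ms, while resurgent current, which peaks around 2 ms, is still substantial. Later, a sustained current builds over tens of milliseconds even without FHF, probably window current. Including it risks false resurgence, and subtracting it underestimates the real component.

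The smallest check is to overlay normalized wild-type and empty-vector traces at that voltage. An early hump confined to wild type, with a slow rise in both, confirms the separation. If control tails linger, the measurement must start slightly later. If the early traces match, resurgence has not been resolved and ranking should wait.

With that confirmed, fix a window of roughly 4 to 8 ms. Each cell's score is 100 times its largest leak-subtracted inward current there, divided by its peak transient current near −30 mV, without subtracting end-of-step current.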